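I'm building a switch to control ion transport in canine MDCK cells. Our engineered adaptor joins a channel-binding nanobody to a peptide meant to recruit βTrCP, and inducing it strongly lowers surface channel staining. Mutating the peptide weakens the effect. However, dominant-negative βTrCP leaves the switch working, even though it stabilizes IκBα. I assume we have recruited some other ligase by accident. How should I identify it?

Your switch may be working as designed. A dominant negative that stabilizes IκBα can still fail to rescue a different βTrCP-dependent protein, and raising the dose need not help. This is known from little beyond one adaptor in human cells, so check your dog cells directly.

First see whether MLN4924 and dominant-negative Cullin1 both block the switch, which would point to an SCF complex. Then put your main effort into a combined βTrCP1 and βTrCP2 knockout, with every allele sequenced. Complete βTrCP2 loss may slow growth. Make a separate stable add-back for each paralog, because your peptide may work mostly through one.

Across all lines, divide uninduced by induced channel staining for both the intact and mutated adaptors. If βTrCP drives the switch, the intact adaptor's ratio should sink toward one in the knockout and rebound with the appropriate paralog. Its advantage over the mutant should follow the same pattern. A lingering advantage could mean that the mutation also removes a trafficking contact.

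Search for other ligases only if the channel still disappears in knockout cells where a known βTrCP target is rescued.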